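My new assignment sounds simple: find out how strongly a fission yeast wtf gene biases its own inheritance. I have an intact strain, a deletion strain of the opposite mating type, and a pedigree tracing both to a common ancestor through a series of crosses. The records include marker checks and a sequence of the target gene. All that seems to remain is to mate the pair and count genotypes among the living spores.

What stands out is that these strains have passed through meiosis, yet only one wtf gene has been sequenced. A relative could have picked up driver sequence by gene conversion and become an antidote. Nobody knows how often that occurs, and the pedigree cannot exclude it.

Before mating, I will pick the paralogs most similar to the target's poison, favoring antidote-only copies. I will Sanger-sequence them and the target locus completely in both parents, priming from unique flanks. Then I will compare each allele with the reference, the other parent and the driver, looking especially for last-exon tracts and altered repeat counts. Any suspect calls for a clean stock or deletion in both parents, followed by crosses with and without it.

I can check that comparison numerically. Transmission T in the suppressor-free cross gives the killed fraction of unprotected spores, k = 2 − 1/T. With a fully effective suppressor, I expect T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting it. If both parents carry it, p is 1, and even a perfect killer gives me 50%.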